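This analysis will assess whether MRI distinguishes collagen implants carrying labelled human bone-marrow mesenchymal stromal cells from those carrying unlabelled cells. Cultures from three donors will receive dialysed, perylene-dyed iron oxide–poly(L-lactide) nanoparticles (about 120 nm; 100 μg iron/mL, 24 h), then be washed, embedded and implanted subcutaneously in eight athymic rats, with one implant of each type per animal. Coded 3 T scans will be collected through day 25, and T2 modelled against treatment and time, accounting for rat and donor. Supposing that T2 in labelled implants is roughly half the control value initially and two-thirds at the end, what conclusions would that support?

Such a result would support the conclusion that 3 T MRI distinguishes labelled from unlabelled implants for at least 25 days, with contrast that weakens but persists, provided that the confidence intervals exclude no difference.

Iron oxide shortens T2, and halving it means doubling the relaxation rate, which is a large effect. Pairing implants within rats controls for animal and scan differences, while coding protects against biased outlining. Both implants contain collagen and cells, leaving the label as the systematic difference. We will report the T2 ratio and its interval at each time, recognising that three donors give only a rough view of donor variation.

Could the particles kill some of the cells and so mislead us? For that to overturn the finding, cell death itself would have to produce the short T2. Losing cells would tend to leave a more watery gel with an unchanged or longer T2, and is an implausible cause of a halving present from the outset. Iron shortens T2 whether its host cell is alive or dead, so the distinction stands. We will accordingly describe the signal as retained label, without treating it as a count of living cells.

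The treatment-by-time term will test whether the contrast fades. A shift from one-half to two-thirds would be compatible with gradual clearance or redistribution of iron, or remodelling of the gel, and would leave labelled implants clearly darker on T2-weighted images at day 25.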